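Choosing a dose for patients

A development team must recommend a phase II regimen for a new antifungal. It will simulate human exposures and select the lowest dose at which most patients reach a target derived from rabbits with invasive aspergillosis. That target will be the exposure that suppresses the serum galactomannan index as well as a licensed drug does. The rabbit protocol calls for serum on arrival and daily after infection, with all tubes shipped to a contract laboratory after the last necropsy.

The arrival samples will be read too late to replace any rabbit. Some uninfected rabbits have persistently high galactomannan and later resemble treatment failures, which tends to inflate the target and hence the human dose. Subtracting baseline is unreliable because high background masks change.

Assay during acclimatization, prespecify a cutoff starting from 0.5, and replace animals that remain positive on fresh serum. Retest within a day before inoculation, and randomize only with those results in hand. Later samples can ship together. Evidence on prevalence is thin, so let your first batch determine how many reserves to buy.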